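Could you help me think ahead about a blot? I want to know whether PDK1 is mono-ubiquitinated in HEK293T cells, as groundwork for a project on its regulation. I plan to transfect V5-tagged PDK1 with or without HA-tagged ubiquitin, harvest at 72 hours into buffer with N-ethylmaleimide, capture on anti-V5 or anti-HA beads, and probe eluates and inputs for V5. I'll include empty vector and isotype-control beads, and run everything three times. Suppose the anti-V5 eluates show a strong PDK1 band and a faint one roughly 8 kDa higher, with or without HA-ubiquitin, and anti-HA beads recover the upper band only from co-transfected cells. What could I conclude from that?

The blot detects the V5 epitope, so both bands should contain tagged PDK1, provided the empty-vector lanes are clear. An extra 8 kDa fits one ubiquitin, but size alone cannot exclude another modification or unusual migration of a phosphorylated form. The anti-HA capture supplies the identity, because recovery depends on HA-ubiquitin being present.

One alternative is that PDK1 sticks to the beads or rides along with a ubiquitinated partner. If PDK1 carried no ubiquitin itself, either route should recover mainly the abundant lower band, and bead sticking would also occur without HA-ubiquitin. To mimic the result, a partner would have to select a rare PDK1 form that happened to be one ubiquitin heavier for some other reason. That is much less likely than covalent attachment.

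Overexpression could also create the modification. Excess ubiquitin is an unlikely cause, since the upper band appears without HA-ubiquitin, as expected if the cell's own ubiquitin is being used. Excess PDK1 could alter the fraction modified or its access to ligases, and this experiment cannot measure that effect. It limits extrapolation to the native protein, but does not undermine the identification of the band.

With clean controls, the reasonable conclusion is that a small fraction of V5-PDK1 is mono-ubiquitinated in HEK293T cells, without needing added ubiquitin. The faint band is only a rough guide to that fraction, since some ubiquitin may be lost during handling despite N-ethylmaleimide. The result does not identify the site, enzyme or function. The plan is sound groundwork, and the natural next step is to immunoprecipitate endogenous PDK1 from untransfected cells after denaturing lysis and probe for PDK1 and ubiquitin at the shifted position.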